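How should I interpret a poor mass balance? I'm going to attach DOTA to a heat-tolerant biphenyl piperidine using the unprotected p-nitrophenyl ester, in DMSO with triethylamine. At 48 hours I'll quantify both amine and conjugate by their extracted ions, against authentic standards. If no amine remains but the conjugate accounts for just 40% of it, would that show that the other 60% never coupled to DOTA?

Best answer: An extracted-ion measurement sees only the masses you request. Molecules that made the intended bond and also gained something else drop out of the accounts, so subtraction wrongly labels them as failures.

In your reaction, the conjugate can acquire one, two or three p-nitrophenyl groups on its chelator, by a route that isn't understood. Your 40% would be a lower limit on coupling, and you might abandon a workable method.

Extract the whole series, amine + 386.18 + 121.02n, for n from 0 to 3. If the heavier members appear, stir the reaction at 70 °C for about 3 hours while it is still basic, which converts them into the desired conjugate. Then quantify again before HPLC. Watch those ions fall and the product rise, and ignore free p-nitrophenol, since excess reagent releases it too.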